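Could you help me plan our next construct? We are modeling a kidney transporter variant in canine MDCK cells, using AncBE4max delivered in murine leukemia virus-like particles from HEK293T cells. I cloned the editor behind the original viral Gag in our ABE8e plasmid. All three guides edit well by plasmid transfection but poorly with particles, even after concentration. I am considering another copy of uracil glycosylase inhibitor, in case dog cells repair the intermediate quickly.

The usual move is to suppress repair, but that assumes enough editor arrives. Native Gag codons can restrict production of the entire fusion. First, recode that Gag for your human producer cells, preserving its amino acids and leaving the editor and helper untouched. This may roughly double your cargo. Prepare both versions together, measure editor per p30 capsid by ELISA, and compare matched doses with each guide. The benefit in canine cells needs this check. If loading improves without better editing, then investigate repair, guide loading, release and deaminase activity.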